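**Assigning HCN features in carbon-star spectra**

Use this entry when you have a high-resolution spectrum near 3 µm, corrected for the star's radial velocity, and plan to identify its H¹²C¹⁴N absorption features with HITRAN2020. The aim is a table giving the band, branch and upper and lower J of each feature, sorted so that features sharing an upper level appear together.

1. Identify features by position and strength, but don't copy their labels yet. Positions, intensities and lower states are intact, yet roughly two in every five fully assigned lines have the wrong branch and upper J. Choosing strong lines gives no protection.
2. Read each line's reference and obtain its parent list, which will supply the right labels. Expect the 2014 ExoMol list in nearly every case. Put incomplete assignments aside.
3. Bring both lists to the same temperature and abundance conventions, so that intensities are comparable.
4. Match each HITRAN entry to its parent by lower-state assignment, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two. Omit branch, upper J and upper parity, because including them would carry the error into the match.
5. Correct the branch wherever upper J differs. Upper J minus lower J is −1 for P, 0 for Q and +1 for R. Flag entries without a parent, since their labels remain unconfirmed.
6. Attach the corrected quantum numbers to the stellar features, and sort the table on those.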